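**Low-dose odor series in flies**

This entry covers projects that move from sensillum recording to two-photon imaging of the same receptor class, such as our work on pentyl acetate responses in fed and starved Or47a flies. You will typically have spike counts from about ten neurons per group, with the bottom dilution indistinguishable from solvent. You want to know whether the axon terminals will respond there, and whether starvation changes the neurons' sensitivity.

1. **Keep the bottom dilution in the series.** Spontaneous firing easily hides one extra spike. Imaging combines dozens of axons per trial and hundreds across flies, so it can resolve responses that an average of ten cells misses.

2. **Estimate the rate increase, Δr, that could be hidden.** Extend the dose-response curve downward and stay within the measured confidence interval. A nonsignificant result supplies only an upper bound.

3. **Measure the noise, σ.** Take the standard deviation of firing rate across trials. For Poisson firing, use σ = √(r/T), with baseline rate r and counting window T. An 8 Hz baseline over 0.5 seconds gives 4 Hz.

4. **Calculate d′ = Δr√N/σ for N labeled axons.** Assuming a 2 Hz increase, detectability is 0.5 for one neuron and about 2.7 for thirty. Treat this as a ceiling, because correlated firing and imaging noise reduce it.

5. **Write down your prediction.** Expect a small signal if many axons converge and a slightly stronger dose clearly evokes spikes. Sparse labeling, poor optics, strongly shared noise or a dose far below threshold can remove the advantage.

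6. **Draw one region around the glomerulus's labeled terminals.** Calculate ΔF/F and average repeats within each fly. Small regions discard the benefit of pooling.

7. **Validate the signal.** It should exceed solvent and increase with concentration. Projection neuron responses provide independent support where available.

8. **Compare treatments using both spike and calcium curves.** Neither a change nor a null in imaging settles receptor sensitivity. Cool rearing can raise calcium without detectably changing spikes, and adaptation can lower spiking without lowering calcium. If the curves disagree, consider presynaptic inhibition, synapse number and terminal calcium regulation before claiming a hidden antennal effect.

9. **Bracket the threshold on your rig.** Nominal dilutions vary between olfactometers. Evidence for better detection rests on one odor-receptor pair, and pooling is its likely but untested explanation.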